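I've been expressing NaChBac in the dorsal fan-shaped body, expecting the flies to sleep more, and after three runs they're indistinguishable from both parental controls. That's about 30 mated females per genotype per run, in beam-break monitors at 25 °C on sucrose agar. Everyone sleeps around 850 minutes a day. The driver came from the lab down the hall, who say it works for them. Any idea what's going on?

My best bet is that lifelong NaChBac isn't giving you the activation you expect. It can increase sleep with some fan-shaped body drivers, but it produces long plateau potentials that can disrupt normal firing, and neurons can compensate during development. In Kenyon cells it can nearly abolish spiking, even with adult-only expression, though your cells may differ. After three runs of that size, I wouldn't do a fourth unchanged.

First ask the other lab which effector, sex, food and temperature they used. If "works" means TrpA1 or CsChrimson, your results may not conflict at all. Then consider these, in order:

1. The effector isn't doing the job. Cross the driver to UAS-dTrpA1, raise the flies at 21 °C, and record two baseline days, one day at 29 to 31 °C and a recovery day. Compare the change with both heated parental controls, since warmth alters sleep. More sleep here points to NaChBac as the problem. If you need to keep NaChBac, count spikes against injected current in flies of the age you test, alongside controls. Failing that, image the cell bodies, since axonal calcium can look normal with little spiking.
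2. A stock isn't what you think it is. Cross the driver to UAS-mCD8::GFP and inspect both brain and nerve cord. If your NaChBac is GFP-tagged, stain for it in the experimental flies, and check that no balancer progeny are slipping in.
3. The driver's effect depends on other cells or conditions. Some sleep promotion attributed to these lines, notably 23E10, comes from nerve cord neurons, and dorsal fan-shaped body effects depend on stimulation strength. Borrow their exact stocks and protocol as a positive control.
4. The daily total is hiding something. At 850 minutes there is room to increase, but nights may be near ceiling. Reanalyse your existing data for daytime sleep and bout length, and use video or arousal thresholds if you suspect deeper sleep.

I'd do the reanalysis today and set up the TrpA1 and GFP crosses together. If expression is right but TrpA1 also fails, try CsChrimson in flies fed 0.2 to 0.4 mM all-trans-retinal, or an independent driver. Film any positive result, because beam breaks can't distinguish sleep from a fly that can't walk.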